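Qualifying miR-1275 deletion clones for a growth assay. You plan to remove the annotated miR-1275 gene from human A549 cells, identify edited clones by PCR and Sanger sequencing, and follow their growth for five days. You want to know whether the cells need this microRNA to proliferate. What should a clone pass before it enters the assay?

**Possible problem.** Genotyping establishes only that the DNA is gone. Both miR-1275 and miR-4466 match transcribed ribosomal repeats in addition to their chromosome 6 genes, and hg38 omits most of those repeats. Production of mature RNA there is unproven. In MCF-7, loss of the annotated miR-1275 gene does abolish the RT-qPCR signal, but results are mixed across labs, so test your A549 clones.

**Check.** Search hs1, a complete assembly, with the mature sequence and list the matches as candidates. Run mature-microRNA RT-qPCR on parental cells and at least two clones confirmed by sequencing to lack every annotated copy. Include a spike-in and a target-free blank. The parental signal must stand well clear of the blank.

**If signal persists.** Do not label the clones null. Sequence small RNAs, retaining reads down to 16 nucleotides, because the assay can also pick up longer fragments. Test the other candidates before attributing the remainder to any of them.

**If signal reaches the blank.** Treat the annotated gene as the main source in these cells and start the growth assay.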